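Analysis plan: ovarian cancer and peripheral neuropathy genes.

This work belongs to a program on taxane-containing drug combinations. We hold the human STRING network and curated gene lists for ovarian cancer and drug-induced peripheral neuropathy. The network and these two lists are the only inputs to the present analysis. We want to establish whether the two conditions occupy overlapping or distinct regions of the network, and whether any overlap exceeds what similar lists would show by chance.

Genes associated with one condition often cluster in an interaction network, so comparing distances within and between two lists shows how far their neighborhoods overlap. Shortest-path separation measures this directly.

The measure becomes misleading when drug pairs are scored by their targets' closeness to toxicity genes. Synergistic pairs lacking warnings tend to be closer than antagonistic, flagged pairs to disease and toxicity genes together, which makes closeness a poor guide to risk. Propagating from the targets and testing enrichment discriminates better there, although neurotoxicity and cardiotoxicity remain exceptions. Our inputs contain no drug targets, and we will rank no treatments. We will therefore use separation in its standard form.

1. We will retain edges scoring above 400, take the largest connected component, and record genes that fail to map to it.
2. We will label the cancer list A and the neuropathy list B, and report their sizes and shared members.
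3. We will obtain d_AA and d_BB by averaging each gene's distance to the closest other gene on its own list.
4. We will obtain d_AB by averaging, over both lists, each gene's distance to the closest gene on the other list. Shared genes will contribute zero.
5. We will compute s = d_AB − (d_AA + d_BB)/2.
6. We will draw 1,000 pairs of random lists matched for size and degree. The one-sided p-value will be (k + 1)/1,001, where k counts random values at or below the observed s.
7. We will repeat the calculation with edges above 700 to check its dependence on weaker interactions.

A negative s will be read as overlapping neighborhoods and a positive s as separated ones, with the random lists showing whether the value is unusually low. The report will present this as a description of the two gene sets in the currently known network.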